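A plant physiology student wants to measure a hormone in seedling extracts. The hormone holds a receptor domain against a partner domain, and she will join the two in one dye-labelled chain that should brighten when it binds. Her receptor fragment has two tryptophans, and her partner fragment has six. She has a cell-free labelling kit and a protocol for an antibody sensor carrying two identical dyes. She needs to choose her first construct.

Question 1. What would most people try first?

They would copy the double labelling and order the domains arbitrarily. However, the dyes may quench each other even after binding, weakening the response.

Question 2. What should she build?

She should use one N-terminal dye, then the partner, then the receptor. Quenching needs contact, so the tryptophan-rich domain goes nearest the dye.

Question 3. How should she judge it?

She should divide hormone-saturated fluorescence by hormone-free fluorescence, because only released quenching gives signal. The layout rule comes from one domain pair, so it needs checking.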